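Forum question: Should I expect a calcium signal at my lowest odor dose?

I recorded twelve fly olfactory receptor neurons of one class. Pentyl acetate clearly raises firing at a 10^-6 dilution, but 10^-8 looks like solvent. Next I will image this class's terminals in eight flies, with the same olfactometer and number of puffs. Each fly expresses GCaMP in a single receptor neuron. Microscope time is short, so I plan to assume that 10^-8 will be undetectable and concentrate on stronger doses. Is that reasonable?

Best answer: Yes, that is reasonable for these flies.

An electrode null becomes a poor guide when you image dozens of labeled axons converging on one glomerulus. Each trial then pools their tiny rate increases, which can reveal a response that even an average of several recordings misses. At best, detectability is d′ = Δr√N/σ, where Δr is the rate increase, σ is its trial-to-trial noise and N counts the labeled axons.

You have one labeled neuron per fly, so N is 1. Its unlabeled neighbors contribute no GCaMP signal. You will sample eight neurons, against twelve by electrode, and add optical noise as well. Pooling gives you no reason to expect a lower threshold.

Go ahead with a series concentrated around 10^-6 and above. Measure ΔF/F over the labeled arbor, average the puffs within each fly, and compare with solvent. Describe the spike response at 10^-8 as undetected, since a small one remains possible. Keep your spike curves if you later test a treatment, because terminal calcium can change independently of firing.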